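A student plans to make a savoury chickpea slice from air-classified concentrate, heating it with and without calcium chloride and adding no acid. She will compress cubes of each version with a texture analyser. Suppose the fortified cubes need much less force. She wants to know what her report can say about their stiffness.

**What would that reading establish?**
It would establish lower hardness, a large-deformation property.

**Why might stiffness behave differently?**
In unacidified, heat-set gels of air-classified pea, lentil and faba bean, calcium chloride reduces hardness with no clear change in the small-strain modulus, G′. Chickpea may or may not follow them.

**What should she do?**
She should heat-set replicates of one batch with and without calcium, photograph cut faces, and measure both hardness and G′, the latter at 1 rad/s within the linear range. She writes "less stiff" only if G′ drops.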